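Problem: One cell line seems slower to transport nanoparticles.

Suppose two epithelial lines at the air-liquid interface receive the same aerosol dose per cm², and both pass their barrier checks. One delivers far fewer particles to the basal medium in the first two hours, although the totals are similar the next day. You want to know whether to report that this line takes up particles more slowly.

Check for unequal surface liquid first. Dose matching does not match starting concentration or distance from the cells, and barrier checks do not reveal depth. MLE-12 can hold about 70 µm while A549 holds under 10 µm. This probably accounts for MLE-12's early lag with 18 nm gold, but sluggish uptake has not been ruled out.

At the time you would normally dose, pipette the liquid from about ten spare inserts per line. Divide microliters by area in cm² and multiply by ten to get micrometers. Below about 10 µm, record only an upper bound.

If the depths agree, look for another cause. If they disagree, top up the shallower culture to match the deeper one, and compare two-hour transport with and without the addition. Separately assaying surface liquid, cells and basal medium shows where particles wait, but cannot replace this test.

If the addition has no effect, examine the cells, their secretions and the insert coating. If it creates a lag, try equalizing depth, which may not cure the difference, and see whether the lines converge before reporting slower uptake.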